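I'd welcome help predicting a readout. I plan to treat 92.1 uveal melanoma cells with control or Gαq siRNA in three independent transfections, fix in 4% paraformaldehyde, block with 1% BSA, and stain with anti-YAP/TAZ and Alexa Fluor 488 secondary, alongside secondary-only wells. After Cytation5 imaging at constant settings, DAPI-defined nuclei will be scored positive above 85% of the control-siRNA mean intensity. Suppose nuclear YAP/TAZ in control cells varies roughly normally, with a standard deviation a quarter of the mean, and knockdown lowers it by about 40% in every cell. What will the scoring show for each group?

Nuclear intensity scoring was established largely on flat, adherent, unpigmented cells. It relies on separable nuclei, little optical interference and signal well above background. The 92.1 line grows adherently and should segment well at moderate density. It can contain melanin, but pigment is mainly cytoplasmic and would have to change substantially with knockdown to rival a 40% fall in nuclear signal, which is unlikely.

A fixed threshold could also misclassify cells, because it cuts through a continuous distribution. Its effect can be calculated. With the control mean set to 100 and the standard deviation to 25, the cutoff of 85 lies 0.6 standard deviations below the mean, leaving about 73% positive. Knockdown scales the mean to 60 and the standard deviation to 15. The cutoff then lies 1.67 standard deviations above the mean, leaving about 5% positive. Moving the cutoff to 80 or 90 gives about 79% versus 9%, or 66% versus 2%, so its exact position does not threaten the conclusion.

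Background matters similarly little. An unsubtracted uniform background equal to a quarter of the specific control signal would shift the figures only to roughly 77% and 8%, and the secondary-only wells allow an estimate for subtraction.

The scoring should therefore show roughly 73% positive nuclei with control siRNA and 5% with Gαq siRNA, correctly detecting the reduction. These percentages describe cells above the cutoff, and negative cells still contain nuclear YAP/TAZ. Reporting mean nuclear intensity alongside them will convey the underlying 40% decrease.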